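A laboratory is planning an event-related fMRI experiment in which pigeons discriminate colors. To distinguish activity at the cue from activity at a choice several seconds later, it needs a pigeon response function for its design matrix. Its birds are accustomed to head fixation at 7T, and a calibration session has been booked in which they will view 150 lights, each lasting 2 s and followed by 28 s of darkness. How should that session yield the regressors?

Begin with one calibration trial. With stimulus boxcar s and response function h, a simple model is

yᵢ(t) = aᵢ(s ∗ h)(t) + εᵢ(t),

where aᵢ is 1 for an alert bird and presumably smaller for a sleeping one. Averaging N trials divides independent noise by √N, but leaves the signal multiplied by the mean gain ā. Signal-to-noise therefore scales as ā√N, so halving ā would require four times as many trials.

Habituated pigeons doze when they only have to watch. The actual loss is unknown, and deleting those trials reduces N. Either way, the fitted timing becomes less certain, and a mistimed regressor can assign cue activity to the choice. The quantity to improve is ā.

1. With ethical approval, remove water overnight, returning it after scanning. Present about 0.2 ml for 1 s within every light, unconditionally, using fill and drain pumps at the beak.
2. Keep ε small by clamping an implanted pedestal with the lower jaw free. Drinking then barely moves the head. Acquire single-shot fast spin-echo images with a 2 s repetition time and an effective echo time near 42 ms. Saturate the eyes and mask them before realignment.
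3. Track engagement with a piezoelectric jaw sensor minus a nearby reference. Investigate pauses for sleep or satiety.
4. Limit reward contributions by analyzing the entopallium, selected from the first of five runs. Detrend the other four and average their trials as percent change from the preceding 2 s.
5. Fit s ∗ h, with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)] and g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Initialize (α1, β1, α2, β2, c) at (7.7, 1.74, 11.5, 0.74, 0.25), bounding the undershoot from pilot scans.
6. Convolve the task's cue and choice events with the fitted h.

Because light and water always coincide, h describes both. Separating them requires light-only and water-only probes with eye monitoring.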